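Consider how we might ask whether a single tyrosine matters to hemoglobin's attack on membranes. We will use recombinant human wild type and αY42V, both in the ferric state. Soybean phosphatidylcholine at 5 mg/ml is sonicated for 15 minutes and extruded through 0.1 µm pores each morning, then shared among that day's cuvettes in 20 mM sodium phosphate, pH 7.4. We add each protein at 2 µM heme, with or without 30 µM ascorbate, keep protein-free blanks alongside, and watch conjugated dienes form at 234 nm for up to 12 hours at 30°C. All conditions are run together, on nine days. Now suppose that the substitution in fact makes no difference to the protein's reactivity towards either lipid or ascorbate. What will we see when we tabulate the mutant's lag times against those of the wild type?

Lag times depend strongly on the hydroperoxides already in the liposomes, and sonication will seed different amounts each morning. That could shift the lag considerably between days. To create a false difference between proteins, though, the variation would have to fall unevenly on them, and you give both the same preparation at the same time. Comparing within days removes most of it, whereas pooling the days could obscure a small real effect.

A mismatch in heme concentration or ferric content between the stocks would be more persistent, since it would recur every day. With spectrally matched stocks, an error of a few percent should shift the lag only modestly, although it is a reason not to overinterpret a tiny offset.

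You should therefore see mutant and wild-type lags rising and falling together across the nine days, with paired differences scattered around zero and ratios near one. Plotted against each other, they will lie along the identity line. Ascorbate should lengthen the lag similarly for both, by reducing ferryl heme and intercepting radicals until it is consumed. Record any trace that has not taken off as longer than 12 hours.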